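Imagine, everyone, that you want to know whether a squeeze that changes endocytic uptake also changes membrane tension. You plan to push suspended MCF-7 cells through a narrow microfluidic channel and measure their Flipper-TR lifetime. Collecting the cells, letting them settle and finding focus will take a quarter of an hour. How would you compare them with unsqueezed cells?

By then the rise has vanished. Fix prestained cells a minute after squeezing, however, and they read about a tenth above identically fixed controls. Most likely you are seeing lipid packing set by tension, perhaps secured by crosslinked proteins, although fixative might simply affect swollen or leaky cells differently.

So first compare stained cells in full-strength and half-strength PBS, both alive and fixed at the same moment. If half-strength reads longer both ways, stain live, squeeze, and at one minute give samples and controls 4% paraformaldehyde for 15 minutes.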